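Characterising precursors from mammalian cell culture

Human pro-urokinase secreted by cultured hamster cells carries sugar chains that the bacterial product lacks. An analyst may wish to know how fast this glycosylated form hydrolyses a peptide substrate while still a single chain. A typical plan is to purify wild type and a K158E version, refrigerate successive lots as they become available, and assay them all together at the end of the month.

The colour formed in such an assay comes from the precursor plus any two-chain enzyme present, and a trace of the latter can contribute most of it. That trace can grow as enzyme cleaves precursor. Human protein refolded from E. coli gains about tenfold in activity during an uninhibited month at 4 °C, and even its plasmin-resistant K158E mutant measures slightly higher.

Whether glycosylated protein behaves likewise is not established, nor is the amount of protection an inhibitor affords. A reasonable default is nevertheless to hold each lot in 10 mM benzamidine, remove it by size exclusion immediately before use, and assay without delay.

Check the storage period directly by comparing one lot fresh and at month's end, at matched concentration with the inhibitor removed. Use several independent, blank-corrected runs, each normalised to a two-chain standard. A gain outside their scatter means that waiting inflates the result.

Size exclusion leaves two-chain enzyme in the sample, so enter every lot's rate, fresh or stored, as an upper bound on single-chain activity.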